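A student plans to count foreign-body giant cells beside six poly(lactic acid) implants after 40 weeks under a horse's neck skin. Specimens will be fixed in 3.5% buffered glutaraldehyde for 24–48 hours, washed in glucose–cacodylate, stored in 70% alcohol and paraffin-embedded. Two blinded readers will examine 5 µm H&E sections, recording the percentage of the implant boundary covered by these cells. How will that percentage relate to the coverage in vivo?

Let's draw the boundary twice, once in the horse and once on the slide, and ask what changes between them. We are dividing the length covered by giant cells by the total length, so an error matters if it treats covered and uncovered stretches differently.

We might first worry about glutaraldehyde. It penetrates slowly, hardens tissue and gives stronger eosin staining than formalin. To change our percentage, though, it would have to make large multinucleated cells unrecognisable. With blocks trimmed to a few millimetres and fixed for 24–48 hours, their outlines and nuclei should be well preserved. Antigen masking does not matter for H&E.

Next we have shrinkage, roughly 10–20% in length through dehydration and embedding. The giant cells and their supporting capsule shrink together, so most of that cancels in our ratio. Any residual difference is likely to be worth only a few percentage points.

The polymer itself deserves more thought. It may soften or dissolve during clearing, or drop out at the microtome, so we will often be tracing the wall of a cavity. If adherent cells left with it, we would lose covered length without losing boundary, and that would not cancel. However, fixation with the implant in place crosslinks those cells to the neighbouring tissue, and they generally remain lining the space. We should expect local tears more than wholesale stripping. Pulling the implant out before fixation would be a different matter.

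So we can expect the percentage to be a reasonable estimate of coverage in vivo at 40 weeks, perhaps slightly low where cells detach or thin profiles show too few nuclei to identify. We should fix implant and capsule together, cut perpendicular to the surface at several levels, and score the intact cavity lining, reporting how much torn boundary was excluded. The fixative does not need changing.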